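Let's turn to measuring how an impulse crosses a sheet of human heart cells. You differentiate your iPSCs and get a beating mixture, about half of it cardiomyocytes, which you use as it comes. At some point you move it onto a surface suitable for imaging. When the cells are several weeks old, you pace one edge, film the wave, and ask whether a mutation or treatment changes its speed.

When would you move them? Most people say as late as possible, so the other cells have less time to overrun the sheet. But at around day 20, these cardiomyocytes can become much worse at joining up again. They settle in clusters, the wave slows and breaks, and you blame your treatment.

So write down two ages, one for dissociation and one for measurement. Put the first between days 12 and 18, once the cells beat together, and make it identical across groups. Put the second at least 10 days later. Do you want day 45 cells? Move them on day 15 and feed them where they are for a month.

Then check that they follow every beat, with intact wavefronts, at both 60 and 100 bpm, and compare them with equally old wells you never dissociated.

We don't know the mechanism, and the timing comes from a single lab. With a new line, try days 14, 18 and 24 and record at one age. Purified cells often tolerate later plating, and single-cell work needs no such deadline.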